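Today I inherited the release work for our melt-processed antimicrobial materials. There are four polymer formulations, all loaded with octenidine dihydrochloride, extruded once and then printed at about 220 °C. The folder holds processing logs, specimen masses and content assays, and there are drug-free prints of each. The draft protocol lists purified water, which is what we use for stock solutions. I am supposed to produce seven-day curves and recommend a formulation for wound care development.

The choice of medium matters most here. Our stocks contain unheated salt, whereas the drug in these prints has seen 220 °C. That can make it sparingly soluble without destroying its activity. In water, a formulation able to release nearly everything could look just like one that releases very little.

My plan therefore starts from heated drug.

1. I'll reproduce the logged extrusion heating on some powder and add five minutes at 220 °C for printing.
2. I'll mix 20 g Tween 20 with 980 g water and determine the treated powder's solubility in it at 37 °C. The evidence for the change is slim, and HCl loss is only a proposed cause, so I'll also compare treated and untreated powder in water.
3. Each weighed print will go into 20 mL of the Tween solution, increased if needed to reach 3 × drug load / heated-drug solubility. Companion prints will go into water and simulated wound fluid.
4. With the shaker at 37 °C and 100 rpm, I'll withdraw 1 mL at 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours, topping up with warm medium.
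5. Tween and wound fluid can absorb at my 280 nm wavelength, so each medium needs its own standards and drug-free print blanks. If I switch to HPLC, I'll first check that the peaks match before and after heating.
6. I'll compute fractional release as (CₙV + vΣCᵢ)/M. That is current concentration times vessel volume, plus sample volume times the summed earlier concentrations, all divided by measured content.
7. I'll extract the used prints to see whether released and remaining drug add up.

A curve that rises in Tween but stays flat in water implicates the medium, though better wetting may contribute. Two flat curves with drug still inside implicate the polymer. My recommendation will note that Tween probably overstates wound delivery and that low release does not rule out antibacterial action.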